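A treatment that alters how a signal is generated can seem to alter whatever that signal measures.

Senescent cells are commonly identified by staining for a lysosomal enzyme, β-galactosidase. After a pulse of bafilomycin, chemotherapy-treated cells can remain otherwise senescent yet stain hardly at all, probably because the enzyme stays impaired. The assay reads low.

Living cells are often counted by their conversion of resazurin into a fluorescent compound. Anti-androgens can brighten hormone-deprived prostate cancer monolayers without adding cells, probably by speeding conversion in each one. This assay reads high.

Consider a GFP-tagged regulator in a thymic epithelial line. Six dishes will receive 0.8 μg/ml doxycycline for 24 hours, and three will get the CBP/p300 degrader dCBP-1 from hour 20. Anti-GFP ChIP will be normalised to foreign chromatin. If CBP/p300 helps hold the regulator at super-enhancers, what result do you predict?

Once again, the signal requires work by the treated cells, which the drug may change independently.

| Assay | Intended measure | Vulnerable step |
|---|---|---|
| Stain | Senescence | Enzyme activity |
| Resazurin | Cell number | Dye conversion |
| ChIP | Binding per molecule | Transgene expression |

The direction has to be learned for each system. Evidence from one line indicates that even brief CBP/p300 degradation can raise inducible expression, so ChIP may read high, like resazurin. Predict a smaller fall than the binding loss warrants, or none, which would wrongly suggest that CBP/p300 is unnecessary.

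The foreign chromatin corrects for sample recovery, and leaves surplus protein uncorrected. Unlike the dye, ChIP need not be replaced, because you can control the vulnerable step. Immunoblot nuclear tagged protein quantitatively on the planned schedule. Where levels differ, titrate doxycycline in the degrader dishes until they match the controls. Perform ChIP at those separate doses, with abundance and depletion verified in the same batch.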